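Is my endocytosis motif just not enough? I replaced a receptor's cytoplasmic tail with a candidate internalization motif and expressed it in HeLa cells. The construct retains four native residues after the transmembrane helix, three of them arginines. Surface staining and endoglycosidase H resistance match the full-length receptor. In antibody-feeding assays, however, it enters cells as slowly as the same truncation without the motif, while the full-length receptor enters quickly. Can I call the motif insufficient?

Antibody feeding labels receptors that have reached the surface, so slow uptake reflects weak internalization after delivery. Truncation can mislead when it strips away a helix's basic flank and strands the protein in the endoplasmic reticulum. Your arginines remain, and export is normal, so the ordinary reading holds.

Compare internalized signal divided by starting surface signal across independent experiments, and report that the motif is insufficient for rapid uptake in this construct. Then restore portions of the tail to find what additional sequence or distance from the membrane it needs.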